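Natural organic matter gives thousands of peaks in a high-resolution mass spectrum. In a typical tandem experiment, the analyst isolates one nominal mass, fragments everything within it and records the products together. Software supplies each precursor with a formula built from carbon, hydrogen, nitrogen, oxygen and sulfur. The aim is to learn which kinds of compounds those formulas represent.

A formula should be tested before it is interpreted. Peak width equals m/R, about 1 mDa at m/z 400 and resolving power 400,000. A symmetrical signal can therefore hold different compositions as well as isomers, including ions with phosphorus, chlorine or fluorine. CHOS assignments deserve particular suspicion. Accepting only losses that fit the formula guarantees that missing elements stay unseen.

Mass difference matching avoids this circularity. After recalibration, subtract each measured product mass, assigned or not, from each precursor mass in its window, using singly charged ions. Compare the differences, initially within 0.2 mDa, with a large collection of same-polarity reference losses that includes the excluded elements. Then, before discarding anything, examine the matches that the formula cannot explain.

If phosphorus or halogen losses recur more often than decoy losses across several tolerances, mark the peak as possibly mixed or misassigned and repeat the assignment with those elements. How often such ions occur is unknown, and a match does not prove parentage, so look for confirmation in isotopologues or better resolved spectra.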